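How can a measurement look flawless and leave so much out? Consider two examples before we meet.

Standard software for finding repetitive DNA looks for scattered elements and short repeated units. Give it a large genome rich in long tandem arrays, and it can pass over them while producing a respectable total.

Likewise, primers designed from a cattle mycoplasma's reference strain give clean reads of an antibiotic's target gene, yet skip a divergent copy that may carry the telling mutation. Each tool finds only the forms it suits.

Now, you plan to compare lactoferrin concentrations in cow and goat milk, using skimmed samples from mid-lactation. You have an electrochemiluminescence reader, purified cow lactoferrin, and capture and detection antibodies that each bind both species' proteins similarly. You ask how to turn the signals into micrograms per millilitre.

You also have one detector facing two forms, where unequal recognition would masquerade as unequal abundance. Your antibody pair corresponds to the primers, and goat lactoferrin to the divergent copy, so you might report a false species difference. Since your antibodies do bind it, calibration should suffice.

Sandwich ELISAs can misread close relatives about fourfold despite matched affinities and good dilution linearity, possibly because capture distorts the second binding site. For your proteins and reader, I only suspect a bias, in either direction. Obtain lactoferrin purified from each milk, quantify both by A280, and compare their curves in matched matrix on one plate. Unless they coincide, read each species against its own protein.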